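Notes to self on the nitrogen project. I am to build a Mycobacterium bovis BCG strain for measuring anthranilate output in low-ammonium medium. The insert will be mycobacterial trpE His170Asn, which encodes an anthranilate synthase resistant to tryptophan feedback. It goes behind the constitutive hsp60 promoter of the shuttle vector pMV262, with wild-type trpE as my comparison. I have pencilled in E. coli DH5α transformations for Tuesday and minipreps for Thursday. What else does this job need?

I should electroporate the His170Asn ligation straight into BCG, so competent BCG must be ready first. In DH5α, this pMV262 construct consistently fails to clone, although wild-type trpE clones normally. Going directly into BCG gives correct clones.

I'll dephosphorylate the cut vector, ligate, desalt and pulse. After antibiotic-free recovery, I'll plate everything on 7H11 with 25 µg/mL kanamycin for three weeks at 37°C. Verification will take digestion, sequencing and colony PCR across vector-insert junctions, which avoids detecting chromosomal trpE. Tuesday's DH5α slot is now for the wild type only.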